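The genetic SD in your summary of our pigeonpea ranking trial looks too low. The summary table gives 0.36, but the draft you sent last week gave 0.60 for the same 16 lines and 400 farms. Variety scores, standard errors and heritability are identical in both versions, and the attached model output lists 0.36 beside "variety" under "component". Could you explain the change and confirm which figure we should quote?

Quote 0.60 as the genetic standard deviation. The 0.36 beside "variety" in the model output is the variance component, and its square root is 0.60. The summary table evidently carries the variance under the SD label, and I am sorry for the confusion.

The identical variety scores, standard errors and heritability support this. If a refit had really reduced the SD from 0.60 to 0.36, those figures would have moved too. The order of your 16 lines and any selections based on last week's draft therefore stand, and nothing needs rerunning.

To correct the summary, change the genetic SD to 0.60 and add a separate row for the genetic variance of 0.36. Suitable wording would be: "Among 16 pigeonpea lines ranked on 400 farms, the estimated genetic standard deviation was 0.60 (variance 0.36) on the model's latent scale." Naming the scale matters because the estimate comes from rankings, so readers should not take it as tonnes per hectare or compare it directly with an SD from measured yields.

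If anyone has used 0.36 as the SD to calculate expected gain from selection, their result will be 40 percent too low and should be recalculated. It is worth sending the corrected table to everyone who received the summary.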